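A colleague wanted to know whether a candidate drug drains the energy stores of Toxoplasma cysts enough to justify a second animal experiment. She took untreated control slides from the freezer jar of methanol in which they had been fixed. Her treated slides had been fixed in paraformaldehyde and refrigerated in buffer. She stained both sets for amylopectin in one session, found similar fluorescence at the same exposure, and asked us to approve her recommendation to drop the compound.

Only the controls came out of methanol, and that undermines the recommendation. Fixation and storage in methanol at −20 °C mute the periodic acid–Schiff fluorescence of cysts. If the drug lowered the treated signal while preservation lowered the control signal, a real effect could look like no effect. Staining in one session cannot undo this.

The freezer jar was an understandable choice, since alcohol helps retain soluble glycogen, but amylopectin granules are already insoluble in water.

She should obtain matched treated and untreated cysts, fix both for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), and refrigerate them in PBS at 4 °C for equal periods. After staining them together, she should image about 30 random cysts per group and compare the fractions of bright pixels using identical exposure and thresholds.

Rescaling the old controls is not defensible, because the evidence for dimming is only qualitative. She could gauge it herself by preserving halves of one preparation each way. The decision on the compound should wait for the matched slides.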